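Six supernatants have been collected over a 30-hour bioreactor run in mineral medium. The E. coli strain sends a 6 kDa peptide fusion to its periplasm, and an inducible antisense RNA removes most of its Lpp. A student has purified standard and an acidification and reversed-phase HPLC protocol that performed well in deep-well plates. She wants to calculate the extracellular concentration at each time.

Quantify SDS-heated whole supernatant on a Coomassie-stained Tricine gel against standards. Total peptide is F + V, where F is free and V is enclosed in shed vesicles. Acid preparation yields F + rV, where r is the fraction extracted. If V dominates and r is tiny, HPLC sees almost nothing, although spikes, which join F, look fine. SDS dissolves vesicles, so within the linear range, F + V in g/L equals band micrograms per microliter of original supernatant. Enclosure is inferred, so compare both assays across her run, trusting HPLC only if they agree.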